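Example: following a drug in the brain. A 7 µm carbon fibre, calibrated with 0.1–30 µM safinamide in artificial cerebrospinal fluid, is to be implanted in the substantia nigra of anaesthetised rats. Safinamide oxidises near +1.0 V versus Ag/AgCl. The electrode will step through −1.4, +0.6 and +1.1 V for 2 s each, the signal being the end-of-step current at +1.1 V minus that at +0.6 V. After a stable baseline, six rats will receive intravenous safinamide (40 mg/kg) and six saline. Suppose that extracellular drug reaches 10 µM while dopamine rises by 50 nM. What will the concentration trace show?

Your signal responds to anything that gives more current at +1.1 V than at +0.6 V, so the first concern is dopamine, noradrenaline and ascorbate. All three oxidise at the higher potential, but they are already oxidising at or near their transport limit at +0.6 V, so their contributions largely subtract out. Even with no cancellation, 50 nM dopamine is only 0.5% of the drug concentration. It would need roughly twenty times safinamide's sensitivity to cause a 10% error.

Ascorbate is far more abundant and may cancel imperfectly, while tyrosine and tryptophan can oxidise between the two potentials. Their steady contributions go into the baseline, however. To imitate the drug, they would need a dose-linked change equivalent to several micromolar after subtraction, and nothing here suggests one. Without safinamide at the fibre, the dopamine rise should leave an essentially flat trace, and the saline rats will reveal drift or injection effects.

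The remaining issue is scale. Protein adsorption and hindered diffusion usually make a fibre less sensitive in tissue than in artificial cerebrospinal fluid, potentially by roughly twofold or more. That affects the assigned concentration much more than the shape of the response. Post-calibration will estimate the fouling component.

Expect a clear rise after dosing that follows extracellular safinamide, then declines as it clears, while the saline trace stays near baseline. The peak will correspond to the 10 µM drug level, though it may read low on the beaker calibration. The dopamine rise will make no appreciable contribution.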